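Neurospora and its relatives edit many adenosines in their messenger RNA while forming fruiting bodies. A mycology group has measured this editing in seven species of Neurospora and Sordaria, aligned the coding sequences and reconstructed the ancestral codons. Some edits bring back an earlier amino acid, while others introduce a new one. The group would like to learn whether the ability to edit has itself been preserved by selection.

Keep every recoding site, and calculate how many would have to favour G if editability were worthless. Removing restorative edits fails because former tolerance of G makes both beneficial and compensatory editing more likely.

The calculation follows from how sites survive. Editing arises at silent and recoding positions, and selection prunes unwanted recoding. Assuming sites edited below 5% favour A, their recoding-to-silent ratio, Nw/Sw, measures what escapes. If pruning is no weaker above 10%, where there are N recoding and S silent sites, escapees number at most NA = S × Nw/Sw. That leaves NG = N − NA, which should turn into G at least neutrally.

Along one lineage, therefore, expect no fewer than NA × RN + NG × RS replacements, where RN and RS are background nonsynonymous and synonymous A-to-G rates. Identify ancestral editing without that lineage's species, since replacement erases it. A deficit beyond simulated sampling error suggests that some shared sites benefit from editability.

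Evidence is mixed even in cephalopods. For these fungi, rerun with different species, then with different ancestral editing criteria.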